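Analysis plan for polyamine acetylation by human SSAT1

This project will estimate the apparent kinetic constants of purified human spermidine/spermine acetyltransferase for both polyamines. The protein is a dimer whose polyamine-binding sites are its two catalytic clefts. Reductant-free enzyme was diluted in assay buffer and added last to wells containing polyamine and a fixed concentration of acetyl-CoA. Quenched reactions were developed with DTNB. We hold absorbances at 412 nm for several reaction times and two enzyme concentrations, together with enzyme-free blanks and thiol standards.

We will analyze the existing plates by standard initial-rate methods. Enzyme handling would be a concern for bacterial SpeG, which acetylates the same substrates but also binds them at a separate allosteric site between subunits. Adding polyamine-free SpeG last can greatly depress apparent efficiency and increase cooperativity, so that enzyme is diluted and pre-incubated with polyamine before acetyl-CoA is added. Our protein binds polyamine at its catalytic clefts and lacks that additional site. There is therefore no reason on these grounds to repeat or correct the measurements.

1. We will subtract the blank matched to each substrate concentration and reaction time. The thiol standards will convert corrected absorbance to CoA concentration, allowing for dilution during quenching and development.

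2. We will estimate rates from the linear portion of each time course, retaining points with no more than about 10% consumption of either substrate. The lowest polyamine concentrations will receive particular attention because they are most easily depleted.

3. We will confirm that rates scale with enzyme concentration before combining the two sets as rates per monomer.

4. For each polyamine, we will fit v/[E] = kcat·S/(Km + S) by nonlinear regression, where [E] is monomer concentration and S is polyamine concentration. We will check that the measured range extends both below and well above the fitted Km.

5. We will inspect the residuals and compare that fit with v/[E] = kcat·Sⁿ/(Kⁿ + Sⁿ), where K is the half-saturating concentration and n is the Hill coefficient. We will keep the simpler model unless the data clearly require otherwise.

6. We will report kcat, Km, and kcat/Km with confidence intervals, using the last quantity to compare substrates if both curves are hyperbolic. The report will state the buffer, temperature, acetyl-CoA concentration, and the fact that enzyme started the reactions.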